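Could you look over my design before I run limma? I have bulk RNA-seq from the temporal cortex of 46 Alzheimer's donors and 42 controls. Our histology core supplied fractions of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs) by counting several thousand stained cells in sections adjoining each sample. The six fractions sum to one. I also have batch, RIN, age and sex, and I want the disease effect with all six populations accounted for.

Go ahead and account for all six. OPCs become a doubtful covariate when their abundance is inferred from bulk expression of published markers, such as BRETIGEA's, which hardly correlate in aged cortex and yield unstable scores. Your fractions come from counted cells, so that reason for excluding OPCs does not apply.

Because the fractions sum to one, let neurons be the reference and fit this model to expression not previously corrected for covariates:

`~ diagnosis + batch + RIN + age + sex + astrocyte + microglia + oligodendrocyte + endothelial + OPC`

Then test the diagnosis coefficient as usual.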